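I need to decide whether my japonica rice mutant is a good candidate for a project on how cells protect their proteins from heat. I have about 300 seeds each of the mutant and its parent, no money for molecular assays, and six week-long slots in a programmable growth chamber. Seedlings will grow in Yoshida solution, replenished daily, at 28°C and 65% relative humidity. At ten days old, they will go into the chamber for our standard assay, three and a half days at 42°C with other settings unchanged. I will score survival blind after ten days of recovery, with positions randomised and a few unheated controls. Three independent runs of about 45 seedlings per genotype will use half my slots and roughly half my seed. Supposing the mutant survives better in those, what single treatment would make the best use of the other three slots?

Keeping humidity at 65% does not keep the air equally drying. Going from 28°C to 42°C raises the vapour pressure deficit from about 1.3 to 2.9 kPa, so my heat assay also more than doubles the demand for water. With their roots in solution, seedlings that transpire freely could hold their leaves several degrees below the air. The mutant might therefore survive because it runs cooler, or because it restricts water loss and avoids drying out. Neither would make it a good subject for studying protein protection.

Daily replenishment makes an empty reservoir or nutrient exhaustion unlikely, though it cannot guarantee that hot roots keep up with the leaves. Randomisation, blind scoring and three runs should deal with chamber position and chance, and the unheated controls will expose a general difference in viability. More of the same assay would add little.

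A mild heat pretreatment is tempting, since it induces chaperones, but it could also alter stomatal behaviour, and the final challenge would keep the same ambiguity. A hotter, shorter shock would still allow evaporative cooling. Nearly saturated air would suppress both cooling and desiccation, bringing both genotypes close to the same tissue temperature.

The catch is that those leaves will probably be hotter than in my standard assay. Three and a half days could kill everything, and I might mistake that for loss of the mutant's advantage. I have about 150 seeds per genotype left, enough for three runs but not for much trial and error.

I will use the remaining slots for 42°C at 95% humidity or above, raising humidity only during the heat exposure. In the first slot I will remove batches of both genotypes at staggered times, then wait for their recovery scores and use a duration that kills about half the parent seedlings in the other two.

If the advantage persists, I will be reasonably confident that it reflects tolerance within the tissue and will take the mutant forward, although membranes or antioxidant defences could still be responsible. If it disappears while parent survival is intermediate, water relations are the likelier explanation, and I will choose another candidate.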